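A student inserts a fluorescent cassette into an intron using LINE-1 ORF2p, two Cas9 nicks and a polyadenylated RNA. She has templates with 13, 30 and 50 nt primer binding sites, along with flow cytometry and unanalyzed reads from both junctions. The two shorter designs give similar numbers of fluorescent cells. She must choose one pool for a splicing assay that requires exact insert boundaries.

Calling the two shorter designs equivalent could lead her to blame the cassette for splicing changes caused by junction errors.

1. Which measurement should she examine first?

She should calculate indel-free reads over all quality-passing reads at the first-strand junction, keeping large indels in the count. A 13 nt site may give only about 50%, even when the second-strand junction exceeds 95%.

2. Why would a perfectly complementary site allow errors?

ORF2p preferentially binds poly(A) and tolerates mismatched primers, so the flap apparently primes on the tail. This adds the RNA segment between the site and the tail without preventing fluorescence. She can look for it by aligning faulty reads to the entire template.

3. Which pool is likely to suit the assay?

The 30 nt pool is the best candidate, with perhaps 80% clean first-strand junctions at similar efficiency, while 50 nt tends to reduce insertion. Support for those figures is narrow, so her own reads at both junctions should decide. Since errors will remain, she should confirm splicing effects in clones verified by long reads.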